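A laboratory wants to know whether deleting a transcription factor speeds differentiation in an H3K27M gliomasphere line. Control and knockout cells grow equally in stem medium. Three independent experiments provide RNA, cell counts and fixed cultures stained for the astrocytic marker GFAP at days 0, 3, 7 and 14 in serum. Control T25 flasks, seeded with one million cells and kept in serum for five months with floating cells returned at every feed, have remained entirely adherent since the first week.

The right endpoint follows from which populations contribute to the measurement. A culture's average marker level is M = fS + (1 − f)A, where f is the fraction of cells in spheres, S is their marker level, and A is the level in adherent cells.

In some H3K27M lines, controls regrow floating spheres after weeks of death. There f rises late, so one must wait four to five weeks, count spheres, and analyze the fractions separately. Here, well-populated control flasks have produced no spheres in five months, even with floating cells retained. Thus f is effectively zero after attachment, M equals A, and the ordinary short time course is appropriate.

1. Confirm the knockout by measuring the target protein at baseline. Check its expression in controls across the time course, to establish when the genotypes actually differ.

2. Choose random fields with genotype concealed, and apply one staining threshold throughout each experiment.

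3. For each culture and day, calculate p as GFAP-positive cells divided by all cells scored.

4. Subtract the starting value, giving D(t) = p(t) − p(0). Report the starting values too, since a culture that begins high has less room to rise.

5. Within each experiment, subtract control D from knockout D. Report the mean difference and its confidence interval at each time, treating the three experiments as the replicates.

6. Check the RNA for an accompanying fall in progenitor genes such as OLIG1, normalized to stable reference genes. GFAP alone does not establish differentiation.

7. Compare cell counts, because selective death can change the positive fraction without any cell changing its identity.

An earlier rise in GFAP with earlier loss of progenitor expression, at comparable survival, supports faster differentiation in the knockout. Similar curves mean that no effect was detected on these markers in this line. The laboratory can proceed with the samples already collected.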